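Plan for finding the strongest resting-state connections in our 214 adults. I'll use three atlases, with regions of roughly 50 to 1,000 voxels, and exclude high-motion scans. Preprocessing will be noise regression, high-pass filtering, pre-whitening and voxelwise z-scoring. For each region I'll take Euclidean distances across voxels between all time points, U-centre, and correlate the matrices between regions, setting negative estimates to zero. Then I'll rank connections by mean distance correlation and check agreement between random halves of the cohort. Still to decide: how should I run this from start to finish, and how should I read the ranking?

The twentyfold range in region size is the first thing to consider. Ordinary distance correlation is biased upwards as dimensions are added, so two large, unrelated regions could appear strongly connected. U-centring removes that bias: for independent regions with independent time points, the estimate sits around zero whether they contain 50 voxels or 1,000. Pre-whitening makes the time points approximately independent, and z-scoring stops a few high-variance voxels from dominating. Setting negative estimates to zero adds a small positive floor, which matters little at the top of the ranking.

Larger regions can still measure a real shared signal somewhat more cleanly. However, distances pool information across voxels, and 50 reasonably coherent voxels already provide much of that benefit. This could swap close neighbours in the list, but is unlikely to turn a weak connection into a leading one. The three atlases will also show whether a result depends on particular boundaries.

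The plan can run as designed. I'll fix the motion threshold and exclude scans first, then align the remaining data with the atlases, regress noise, high-pass filter, pre-whiten and z-score each voxel. For each person and region, I'll build and U-centre the time-by-time distance matrix. I'll then correlate the off-diagonal entries for each pair of regions and zero the negatives, keeping to one convention on whether to take the square root. Next I'll average across participants, rank within each atlas, and bootstrap participants for intervals. Finally, I'll compare ranks and overlap among the top connections across repeated random halves.

I'll read the ranking as the strength of statistical dependence between regional activity patterns, which carries no sign or direction. Connections with overlapping intervals are effectively tied. Those that stay near the top in both halves, and in corresponding anatomy across all three atlases, are the cohort's strongest resting-state connections.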